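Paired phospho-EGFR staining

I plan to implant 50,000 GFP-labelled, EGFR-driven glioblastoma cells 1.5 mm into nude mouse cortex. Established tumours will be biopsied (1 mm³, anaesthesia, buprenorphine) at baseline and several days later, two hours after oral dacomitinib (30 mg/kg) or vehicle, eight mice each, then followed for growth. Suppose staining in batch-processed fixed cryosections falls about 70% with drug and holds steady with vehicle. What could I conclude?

Your first biopsy leaves a wound, so the second could contain more reactive tissue or altered EGFR signalling. Phospho-epitopes also decay quickly before fixation. To explain a 70% fall, though, either effect would have to be large and confined to treated mice. Your vehicle group undergoes the same surgery and processing and holds steady, which argues strongly against both. Scoring within viable GFP-positive regions also keeps host tissue from diluting the signal.

You might wonder whether less staining reflects fewer tumour cells or less receptor. Two hours is too short for cell loss on that scale, whereas an irreversible kinase inhibitor can readily lower phosphorylation in that time. Total EGFR on adjacent sections would show whether receptor loss contributes.

The earlier biopsy could also leave the local blood-brain barrier leakier, which the vehicle arm cannot control for. However, dacomitinib enters the rodent brain, and established grafts often have leaky vessels already, so surgery is unlikely to account for the response, although it could influence its size.

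You could reasonably conclude that a single oral 30 mg/kg dose reaches the sampled tumour and substantially inhibits EGFR phosphorylation within two hours, with each mouse serving as its own baseline. Report it as a roughly 70% reduction in staining in previously biopsied tumours, since intensity need not track kinase activity linearly. It doesn't establish how long inhibition lasts or whether it extends to distant infiltrating cells. Any growth benefit must come from your follow-up, and little change after one dose would not contradict target inhibition.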